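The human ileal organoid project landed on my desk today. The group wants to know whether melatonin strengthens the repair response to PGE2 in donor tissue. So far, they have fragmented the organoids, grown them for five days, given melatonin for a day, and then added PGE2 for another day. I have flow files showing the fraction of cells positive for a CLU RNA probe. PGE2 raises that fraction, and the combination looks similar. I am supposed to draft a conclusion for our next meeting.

Writing "melatonin does not work in human cells" would turn a result from one dosing day into a species difference. In mouse small intestinal organoids, YAP switches on spontaneously for about three days after plating. Melatonin can potentiate PGE2 when started on Day 1 and fail when started on Day 3, apparently because it sustains activity that is already present. PGE2 works at either age, so our positive control leaves this possibility open.

That knowledge comes from a single compound at high concentration in mouse cultures, and the mechanism is inferred. I must find the human timing myself.

First, I will fix untreated wells from each donor daily through Day 4 and stain for nuclear YAP. I will also cover Day 5, our existing start, and continue if the signal remains high.

Second, I will choose one start before any decline and one after it. Each gets its own vehicle, melatonin, PGE2 and combination wells, so that passaging effects are compared at equal ages.

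Third, both schedules will have 24 hours of melatonin or vehicle, followed by 24 hours of refreshed treatment with or without PGE2. I will begin with 500 µM melatonin and 500 nM PGE2, checking tolerability and reducing PGE2 if it saturates the response.

Fourth, I will keep the CLU readout, because humans have no direct Sca1 counterpart, and include a fixable death stain. For each donor and start, I will calculate (combination − PGE2) − (melatonin − vehicle) from live-cell percentages. Parallel wells will provide active YAP and target gene measurements.

A reproducibly positive value confined to the early start would suggest that melatonin sustains existing activity here too. For the meeting, I can only say that we saw no enhancement with Day 5 addition and have yet to test earlier cultures.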